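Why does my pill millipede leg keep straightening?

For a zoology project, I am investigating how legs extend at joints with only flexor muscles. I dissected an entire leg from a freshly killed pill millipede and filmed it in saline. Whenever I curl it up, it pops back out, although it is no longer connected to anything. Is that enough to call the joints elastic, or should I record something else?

Most people would film more detached legs, but every one could carry the same ambiguity. A constricted coxa (the basal segment) may keep hemolymph inside, so curling the leg creates the pressure that uncurls it. Snip off the coxa and bend it equally far. Next, test a lone joint, with the segments on either side halved and left open. Marked slowing followed by a motionless joint suggests local hydraulics, while a joint that still pops open supports elasticity. Word either conclusion cautiously, since this test is qualitative and cutting damages tissue.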